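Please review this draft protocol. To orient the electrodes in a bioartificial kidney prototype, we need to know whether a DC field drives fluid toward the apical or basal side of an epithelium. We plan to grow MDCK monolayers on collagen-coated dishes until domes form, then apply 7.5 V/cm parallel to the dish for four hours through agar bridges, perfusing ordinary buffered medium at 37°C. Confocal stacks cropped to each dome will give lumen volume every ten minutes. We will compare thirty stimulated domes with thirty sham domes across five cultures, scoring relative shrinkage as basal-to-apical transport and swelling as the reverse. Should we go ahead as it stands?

Several parts of your design are sound. Agar bridges keep electrode products away from the cells, perfusion should limit heating and pH drift, and shams across five cultures account for the spontaneous swelling and collapse of domes. Your sign convention also fits the anatomy, since MDCK cells face the medium apically and dome fluid lies on their basal side.

Volume, however, reports transport across the dome's cells only if fluid has no other route. MDCK sheets migrate in fields of this strength, and the resulting changes in tension and adhesion could squeeze fluid sideways under the monolayer or open transient leaks. A pressurized dome would then shrink without any field-driven basal-to-apical pumping. Shams would not reproduce this, and stacks cropped to each dome would miss fluid moving elsewhere.

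Wider imaging would help with that, but it would leave the problem of geometry. Your field runs parallel to the dish, so it points from apical to basal on one flank of a dome and from basal to apical on the other. Across a dome 100 µm wide, 7.5 V/cm supplies about 75 mV, enough to perturb transport on both flanks. Any response that reverses with polarity will largely cancel in the total volume, leaving mainly rectification, signaling and mechanical effects. Swapping the electrodes would give the same volume change in a symmetrical dome, so even a highly reproducible result could not tell you which side should face the anode.

I would not go ahead, because the risk of orienting your prototype on an unrelated effect is built into this design. Grow the monolayers on permeable supports and pass current across them in an Ussing-type chamber, measuring net fluid movement under both polarities and at zero current. Keep hydrostatic and osmotic pressures matched between the sides, and monitor transepithelial resistance so that barrier damage is not read as transport.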